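A droplet of tracer in a newborn mouse's brain marks cortical neurons that send axons to lower regions, but misses the earliest-born group. Assign every unmarked cell to the other class, which projects within the forebrain, and the apparent birth order of the two can reverse.

Cultured cells given three premixed plasmids spring a similar surprise. For unknown reasons, many that express one fail to express the rest detectably, so a single marker overcounts the complete cells. In both cases, a tool is credited with members of a population that it never visibly reached.

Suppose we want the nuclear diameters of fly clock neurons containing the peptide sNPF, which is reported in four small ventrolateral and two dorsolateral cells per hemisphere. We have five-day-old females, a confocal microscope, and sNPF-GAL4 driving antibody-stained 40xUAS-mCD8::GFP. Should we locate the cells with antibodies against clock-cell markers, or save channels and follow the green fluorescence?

Following the green assumes full coverage too, and wherever coverage is patchy, missed cells pass for absent ones. The driver is our tracer, and the peptide, like the first plasmid, is being asked to vouch for something expressed separately. We could wrongly decide that these neurons are missing.

Choose the antibodies. This driver rarely labels the clock neurons detectably, probably because it reproduces only part of the gene's regulation. Expect about zero of either type per hemisphere in females, and under 0.5 in males, although counts are sparse and cover only one line. Fix brains about 20 hours after lights-on, and identify the cells by staining for Timeless and the peptide PDF. To single out the two dorsolateral cells that contain sNPF, stain for sNPF itself.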